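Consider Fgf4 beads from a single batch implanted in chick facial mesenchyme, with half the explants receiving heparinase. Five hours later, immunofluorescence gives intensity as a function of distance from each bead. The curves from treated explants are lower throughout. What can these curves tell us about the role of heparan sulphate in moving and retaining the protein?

Protein at distance d and time t has accumulated from all earlier release. In a simple linear description,

I(d,t) = ∫₀ᵗ q(s)G(d,t−s) ds,

where q is release rate and G describes tissue transport and loss. A plain endpoint comparison credits every difference to G. Yet equal loading fixes only the starting stock. Treated tissue can deplete it, turning an initially higher curve into a lower one. Dividing by final bead signal cannot be trusted to undo this, since the integral contains the whole history.

The source must therefore be followed directly. Fix both groups in parallel at, say, one, two and five hours. Measure an unsaturated band just inside each bead's rim, and tissue in 10 µm rings to 200 µm, subtracting blank-bead backgrounds. Compare rims across treatment and time first. Interpret profile areas and slopes as tissue effects only before the rims diverge. A depleted endpoint alone leaves source and tissue confounded.

Evidence on timing is limited, so find your own window. Depletion may also explain only part of the decline.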